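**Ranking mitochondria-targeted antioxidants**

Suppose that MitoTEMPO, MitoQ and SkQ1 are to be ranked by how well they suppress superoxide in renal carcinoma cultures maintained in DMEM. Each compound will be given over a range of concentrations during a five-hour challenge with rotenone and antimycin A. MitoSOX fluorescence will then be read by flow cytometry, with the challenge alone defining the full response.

Most workers would first add the inhibitors to ordinary growth medium. In some renal carcinoma lines, this leaves almost no increase to suppress. The same challenge without glucose raises MitoSOX strongly, while omitting glucose alone has little effect.

Begin, therefore, with 0.5 µM rotenone and 100 µM antimycin A in glucose-free DMEM. The antimycin concentration is exceptionally high, and other doses may behave differently. Because not every laboratory sees this pattern, first run vehicle and inhibitors for four hours, each with and without glucose. Stain with 5 µM MitoSOX for 30 minutes, wash in PBS, and exclude dead cells with a far-red dye, since starvation kills SLC7A11-high cells this quickly.

Calculate suppression from live-cell medians obtained in a single medium:

Suppression (%) = 100 × (I − A) / (I − V)

Here I is inhibitors alone, A is inhibitors plus antioxidant, and V is vehicle. When I approaches V, noise dominates the ranking. Rank the compounds in ordinary medium if it separates I clearly from V, and in glucose-free medium if only that does.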